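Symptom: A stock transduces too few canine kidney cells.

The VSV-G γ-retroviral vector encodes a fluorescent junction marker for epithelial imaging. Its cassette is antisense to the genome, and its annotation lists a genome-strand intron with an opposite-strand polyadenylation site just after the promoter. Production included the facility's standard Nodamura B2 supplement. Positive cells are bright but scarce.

Likely cause: B2 may be costing titer, since the insert already blocks double-stranded RNA formation from the plasmid.

Action: Make B2-free production your default. Its penalty is unconfirmed with VSV-G, so compare both recipes across three or more paired batches, holding total DNA constant with empty plasmid.

If the problem persists: Look for missplicing from sites bordering the packaging signal. Also suspect that spliced, insert-free particles are transducing the producers. Separately test 20 nM bafilomycin A1 for three hours before the next-day medium change, although its benefit is unproven for this vector type.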